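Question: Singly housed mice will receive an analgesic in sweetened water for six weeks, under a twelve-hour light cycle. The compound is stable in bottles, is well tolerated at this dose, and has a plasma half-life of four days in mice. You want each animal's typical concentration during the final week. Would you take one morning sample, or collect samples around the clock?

Model answer: Intake here is rhythmic, which can make a single sampling time unrepresentative. For that to happen, much of the drug must disappear between bouts of drinking. Meloxicam meets this condition: with a half-life near 2.3 hours, it is plentiful after a mouse's nightly drinking and below the estimated therapeutic range later in the day.

This compound's half-life is 96 hours. Even after twelve hours without a sip, the fraction remaining is 0.5^(12 ÷ 96), or about 92%. Each night's drinking adds only a little to the amount already in the body, and by the sixth week that amount has reached steady state.

One morning sample will therefore represent the day well. Take it during the final week, and weigh bottles as usual to document the dose.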